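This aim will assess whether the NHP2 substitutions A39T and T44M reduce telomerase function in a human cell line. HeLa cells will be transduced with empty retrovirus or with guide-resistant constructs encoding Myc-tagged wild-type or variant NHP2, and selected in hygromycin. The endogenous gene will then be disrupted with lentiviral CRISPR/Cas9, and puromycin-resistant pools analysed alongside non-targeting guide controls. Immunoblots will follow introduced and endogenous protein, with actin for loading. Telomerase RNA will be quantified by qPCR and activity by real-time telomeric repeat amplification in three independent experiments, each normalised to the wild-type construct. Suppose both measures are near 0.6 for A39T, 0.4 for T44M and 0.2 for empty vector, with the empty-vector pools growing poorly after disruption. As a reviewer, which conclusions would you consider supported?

Every value is expressed relative to Myc-tagged wild-type NHP2, so that reference needs to be functional. NHP2 is a small protein that must contact both NOP10 and RNA, and a tag could conceivably interfere. If it had disabled the protein, however, the wild-type pools would resemble empty vector once the endogenous gene was disrupted. Instead, they have about five times as much telomerase RNA and activity, and it is the empty-vector pools that grow poorly. The tagged protein clearly works. Both variants carry the same tag, and the non-targeting controls will show how complete the rescue is, so the tag does not undermine the comparison.

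Provided the three experiments agree, I would consider it supported that both substitutions reduce telomerase RNA and telomerase activity in HeLa cells, by about 40% for A39T and 60% for T44M. Both exceed empty vector and so behave as partial loss-of-function variants. Taking 0.2 as the baseline, A39T provides roughly half of the wild-type rescue and T44M roughly a quarter. T44M appears more severe, although a firm ranking depends on the spread among replicates.

The matching falls in RNA and activity fit NHP2's role in stabilising telomerase RNA as part of the H/ACA complex. Reduced RNA accumulation is sufficient to explain the lost activity without invoking a separate catalytic defect. The immunoblots will refine this interpretation: less variant protein would point towards impaired accumulation of NHP2 itself, whereas normal amounts would point towards impaired assembly or function.

Poor growth of the empty-vector pools is expected because NHP2 is also needed for ribosomal RNA processing and modification, and their residual signal is consistent with cells that escaped complete disruption. The design supports the aim's central claim that A39T and T44M each impair NHP2's ability to maintain telomerase in these cells.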